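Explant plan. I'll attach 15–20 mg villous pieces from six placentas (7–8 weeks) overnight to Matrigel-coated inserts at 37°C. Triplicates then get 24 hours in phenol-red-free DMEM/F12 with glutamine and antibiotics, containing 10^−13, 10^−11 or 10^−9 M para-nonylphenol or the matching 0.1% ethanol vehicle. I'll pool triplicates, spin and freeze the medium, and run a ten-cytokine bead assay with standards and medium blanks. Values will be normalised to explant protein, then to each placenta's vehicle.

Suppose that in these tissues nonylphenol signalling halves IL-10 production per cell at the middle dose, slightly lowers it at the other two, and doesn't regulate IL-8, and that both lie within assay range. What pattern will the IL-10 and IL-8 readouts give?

IL-10 should trace a U shape, slightly below vehicle at 10^−13 M, about 0.5 of vehicle at 10^−11 M, and slightly below vehicle again at 10^−9 M. IL-8 should stay near 1.0 throughout.

The medium accumulates what the tissue secretes over 24 hours, so with both cytokines in assay range, their concentrations will track production. Dividing by protein corrects for explant size, and dividing by each placenta's vehicle removes much of the variation between donors. Ethanol and the stress of dissection are shared by all conditions.

Could Matrigel clinging to the explants distort the protein denominator? To mimic a halving, it would have to double the measured protein specifically at the middle dose. All pieces are attached and harvested alike, so carry-over should only add scatter, which pooling triplicates reduces. A denominator error would also move IL-8 by the same factor.

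I therefore expect a selective IL-10 dip at the middle dose against flat IL-8. With six placentas, the small decreases on either side may be indistinguishable from vehicle.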